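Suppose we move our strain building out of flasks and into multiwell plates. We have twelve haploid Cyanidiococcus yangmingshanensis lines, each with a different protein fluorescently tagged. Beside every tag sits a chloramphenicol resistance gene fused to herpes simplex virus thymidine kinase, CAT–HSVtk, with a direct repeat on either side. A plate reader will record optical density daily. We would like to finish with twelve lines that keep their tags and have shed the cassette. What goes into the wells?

Most people would reach for ganciclovir, since it is the textbook partner of HSVtk and works in Galdieria. But these drugs do not carry over reliably between genera. In Cyanidiococcus, ganciclovir inhibits marker-bearing cells only slightly, for reasons still unknown. Your reader would draw healthy curves from cells that mostly retain the cassette.

Fill the wells instead with acidic medium containing 10 µg/mL 5-fluoro-2′-deoxyuridine, or 5-FdU, and no chloramphenicol. The kinase turns this compound into an inhibitor of thymidylate synthase, so cells that have looped out the cassette escape. Include wild type, and give every strain a drug-free well. Because the dose comes from one haploid background, bracket it with twofold steps.

On day 7, you want a dose at which wild type lives and the tagged lines are mostly dead. Now, please do not throw away the plate with the flat curves! Guard it against evaporation and wait until around day 21, when recombinants should appear.

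Optical density cannot distinguish excision from a broken kinase. So isolate clones, run flanking and cassette-specific PCR, and confirm that chloramphenicol sensitivity is back.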